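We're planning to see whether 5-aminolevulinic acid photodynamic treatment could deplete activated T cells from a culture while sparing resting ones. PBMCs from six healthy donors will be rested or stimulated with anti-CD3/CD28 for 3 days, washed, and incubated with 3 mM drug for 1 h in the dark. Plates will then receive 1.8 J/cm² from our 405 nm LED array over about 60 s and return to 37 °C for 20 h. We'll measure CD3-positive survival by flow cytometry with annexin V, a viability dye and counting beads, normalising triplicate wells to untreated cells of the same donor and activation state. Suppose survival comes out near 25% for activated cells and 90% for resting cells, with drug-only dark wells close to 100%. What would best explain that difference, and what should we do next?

Cells convert 5-aminolevulinic acid to protoporphyrin IX, which generates singlet oxygen under 405 nm light. Activated T cells take up more precursor and synthesise porphyrin faster, so they accumulate more photosensitiser.

Could the light alone be responsible? Even fully absorbed, 1.8 J/cm² would warm a few millimetres of medium by only roughly 1–2 °C, and killing through endogenous pigments generally needs much higher doses. Your dark wells exclude drug toxicity.

The best explanation is selective photodynamic killing of activated cells. Next, measure protoporphyrin IX in both populations, titrate drug and light from zero to find the widest window, and test labelled mixed cultures, checking that the resting survivors still respond to stimulation.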